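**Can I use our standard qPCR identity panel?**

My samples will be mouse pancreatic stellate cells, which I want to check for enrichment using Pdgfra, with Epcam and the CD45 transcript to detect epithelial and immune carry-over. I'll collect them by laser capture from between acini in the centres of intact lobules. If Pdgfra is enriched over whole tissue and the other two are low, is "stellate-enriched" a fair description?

**Best answer**

Pdgfra RNA is shared by pancreatic fibroblasts and mesothelial cells, and both generally lack EPCAM and CD45. That is why panels like yours miss the mesothelium in cultured mouse gradient preparations, which begin with digested tissue that includes the organ's surface.

You are capturing cells directly from lobule centres, where there is no mesothelium. With neither a gradient nor a culture step, surface cells cannot co-purify or grow out. Run your standard panel, and describe samples showing that pattern as stellate-enriched.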